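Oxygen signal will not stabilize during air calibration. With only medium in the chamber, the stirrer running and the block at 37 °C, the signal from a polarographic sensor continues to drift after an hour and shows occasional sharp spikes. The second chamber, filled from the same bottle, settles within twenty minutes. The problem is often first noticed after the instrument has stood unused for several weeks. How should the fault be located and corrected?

The likeliest cause is dried electrolyte or a bubble beneath the sensor membrane. The stable second chamber rules out the medium.

1. Check for chamber bubbles and a jumping stir bar, then clean, dry and reseat the sensor connector.
2. If the cause remains unclear, empty the chambers and swap sensors. A fault that follows the sensor calls for servicing, while one that stays implicates the connection, stirrer or electronics.
3. To service, clean the cathode and anode as the manufacturer directs, then fit fresh electrolyte and a new membrane without trapping air.
4. Leave it polarizing for several hours, ideally overnight, and repeat air and dithionite zero calibrations.

Replace the sensor if drift or high zero current survives a second service. The good chamber remains usable meanwhile.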